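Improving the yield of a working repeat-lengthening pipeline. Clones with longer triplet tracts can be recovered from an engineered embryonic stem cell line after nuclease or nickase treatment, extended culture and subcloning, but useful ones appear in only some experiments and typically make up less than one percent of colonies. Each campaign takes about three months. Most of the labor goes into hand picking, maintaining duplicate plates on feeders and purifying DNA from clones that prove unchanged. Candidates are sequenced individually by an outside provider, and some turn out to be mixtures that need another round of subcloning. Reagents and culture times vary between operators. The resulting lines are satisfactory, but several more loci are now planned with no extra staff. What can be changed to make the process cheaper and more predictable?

The biggest saving is to find out which populations contain expansions before picking any colonies. About a week after treatment, freeze most of each population and test the rest by small-pool PCR or barcoded long-read amplicon sequencing, alongside untreated cells. Compare a few guides per locus this way, and abandon conditions with no excess of long alleles.

Start with wild-type Cas9 RNP cutting once, about 15 bp from the tract. In mouse ES cells, this can expand FXN or TCF4 repeats in a few percent of colonies picked at day ten, while nicks may do nothing. Outcomes vary between labs and repeats, so compare both enzymes at each new locus, and check finalists for cut-site indels.

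At frequencies below 1%, screen in pools. Seed about 10 cells per well, freeze a replica, and size crude lysates by PCR, subcloning only the positive wells. At 0.5%, one plate should contain roughly five hits if plating is efficient. PCR favors short alleles, so check first that you can detect a known expanded clone diluted tenfold.

For subcloning, sort or dispense single cells and image the wells to reduce mixtures. Freeze plates instead of maintaining duplicates, and go feeder-free if the line tolerates it, using gelatin with LIF for mouse cells. Purify DNA only from finalists, sequence them in one barcoded batch, and karyotype before banking.

For consistency, use one low-passage bank, shared reagent lots, fixed RNP doses and fixed harvest days, with a proven guide as a control in every run. Pilot this on your existing locus, including a time course to see whether the extended culture adds anything. For a locus that stays unresponsive, knock in a presized repeat instead.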